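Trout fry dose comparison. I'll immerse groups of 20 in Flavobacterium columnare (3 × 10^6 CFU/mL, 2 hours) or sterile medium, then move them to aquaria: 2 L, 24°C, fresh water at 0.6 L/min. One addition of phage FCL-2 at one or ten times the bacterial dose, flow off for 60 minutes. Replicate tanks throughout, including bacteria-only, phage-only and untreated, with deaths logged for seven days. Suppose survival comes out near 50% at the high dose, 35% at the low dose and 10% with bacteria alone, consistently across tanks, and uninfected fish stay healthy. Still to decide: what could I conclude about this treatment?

The bacteria-only tanks show a severe challenge, while healthy untreated and phage-only fish indicate that neither handling nor the preparation causes evident harm. Survival rises with dose consistently across tanks, which are the units for analysis.

Could washout be hiding the effect? At 0.6 L/min through 2 L, roughly 99% of free phage will leave a well-mixed tank within 15 minutes of flow resuming. However, the static hour allows phage to attach to bacteria on the fish, where it can go on multiplying. Both doses face the same flushing, and brief exposure is the treatment being tested. Washout would complicate a null result, but here the benefit appears with it already included.

A single one-hour FCL-2 treatment given just after challenge therefore provides partial, dose-dependent protection under these flow-through conditions. Seven-day survival rises from 10% to about 35% at the low dose and 50% at the high dose, or about five and eight extra survivors per 20 fry, with no apparent harm to uninfected fish.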